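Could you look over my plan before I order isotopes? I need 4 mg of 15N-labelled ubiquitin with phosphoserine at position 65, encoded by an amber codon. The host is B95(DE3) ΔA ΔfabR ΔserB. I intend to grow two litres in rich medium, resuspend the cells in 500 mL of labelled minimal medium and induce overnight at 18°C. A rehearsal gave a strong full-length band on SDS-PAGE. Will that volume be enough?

That band cannot tell you, because up to 90% of it may lack phosphate. Your host has no release factor 1, so when phosphoserine incorporation falters in dense, cold cultures, near-cognate tRNAs fill the site with ordinary amino acids.

Drop the resuspension step and order complete labelled medium, such as Celtone complete, for the entire volume. Dilute an overnight non-inducing starter 1:100 straight into it, shake at 37°C and add 1 mM IPTG at an OD600 of 0.6–0.8. Keep expression warm.

Rehearse this unlabelled at 25, 30 and 37°C, harvesting after several hours and overnight. Run purified samples beside ordinary ubiquitin on a Phos-tag gel, and divide the shifted intensity by shifted plus unshifted. Pick the highest fraction, even at some cost in yield. You can hope for 80–90% at 37°C, although evidence across sites is thin.

Your volume in litres is 4 mg divided by the product of purified mg per litre, phosphorylated fraction and recovery from further separation. Confirm the labelled batch by Phos-tag and mass spectrometry.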